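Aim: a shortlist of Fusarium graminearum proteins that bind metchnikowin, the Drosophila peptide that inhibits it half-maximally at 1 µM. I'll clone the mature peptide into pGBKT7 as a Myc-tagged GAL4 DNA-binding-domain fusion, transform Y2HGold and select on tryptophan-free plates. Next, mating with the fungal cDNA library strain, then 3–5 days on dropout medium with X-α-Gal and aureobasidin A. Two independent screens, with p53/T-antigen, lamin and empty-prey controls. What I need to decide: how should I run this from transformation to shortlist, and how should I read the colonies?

The bait holds metchnikowin at GAL4-responsive promoters, and a bound prey brings in the activation domain, producing aureobasidin resistance, blue colour and growth without histidine or adenine.

Might an antifungal bait harm the yeast? The 1 µM figure describes free peptide applied to Fusarium. Here it is tethered to a much larger domain and directed to the nucleus, so that potency is unlikely to carry over. Serious toxicity would also show as sparse or tiny colonies on the tryptophan-free plates, before any library is used.

I'll take normally growing transformants, confirm the fusion by anti-Myc blot, and check that bait with empty prey leaves the reporters off. I'll then mate for about 20–24 hours and plate dilutions on medium lacking leucine and tryptophan to confirm at least a million diploids per screen. The rest goes onto the same medium with X-α-Gal and aureobasidin A. The p53/T-antigen pair should grow blue, and the lamin pair should not grow.

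Blue colonies at 3–5 days are candidates, while white or pinpoint colonies are probably background. I'll restreak candidates on quadruple dropout with both additives, rescue and sequence the prey plasmids, and retain in-frame coding inserts. Each will be retested against metchnikowin, empty pGBKT7 and lamin. Preys positive only with metchnikowin form the shortlist, with those recovered in both screens or as independent overlapping clones ranked first for a direct binding assay.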